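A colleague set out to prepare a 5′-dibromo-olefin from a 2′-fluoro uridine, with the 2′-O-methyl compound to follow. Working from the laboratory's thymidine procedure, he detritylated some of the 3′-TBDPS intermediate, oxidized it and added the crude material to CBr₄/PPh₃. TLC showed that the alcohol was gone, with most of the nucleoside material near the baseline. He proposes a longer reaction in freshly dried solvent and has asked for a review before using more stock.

The proposed repeat is unlikely to help. Thymidine tolerates this sequence with a bare base, but both of these uridines can be diverted into a very polar product that stays put despite extra time or heat. One explanation is that the 2′-group favors a C3′-endo pucker, bringing the aldehyde within reach of the uracil. That remains conjecture, so he should not assign a structure to the baseline spot.

The useful change is to block N3 with a benzoyl group. He should return to the dimethoxytritylated stock, and remask any free 5′-alcohol, which would otherwise form an ester. Benzoylation takes 3–4 hours at room temperature in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine. Following workup, an hour in 3% trichloroacetic acid in dichloromethane with 3 equivalents of triethylsilane removes the trityl. After a bicarbonate wash and a column, he should make sure that the imide NH has disappeared and a carbonyl has appeared at about 168–170 ppm.

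He can then pilot the oxidation with 2.5 equivalents of IBX in acetonitrile, using an 85 °C bath for two hours behind a shield. Chilling, filtration and coevaporation with dry acetonitrile provide the crude aldehyde. This goes dropwise into 2 equivalents of CBr₄ and 4 of PPh₃ that have spent 30 minutes together in dichloromethane at 0 °C. After two hours at room temperature, he should perform an aqueous workup, drop out the phosphine oxide with cold ether, and run a hexane and ethyl acetate column.

A doublet near 6.25 ppm in CDCl₃, with a coupling of about 9 Hz, and a 1:2:1 isotope cluster will identify the olefin. He can plan on a yield of roughly half from the protected alcohol, or a third from tritylated stock. Should the baseline spot dominate again, his first question should be whether the benzoyl is still attached.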